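Living things carry their past into our assays, however carefully we standardise the day itself.

Harvest bacteria a doubling or two after an overnight culture, and a treatment may raise a messenger RNA without seeming to raise its protein. It looks like regulation of translation, but the untreated cells possibly just inherited that protein from the night before.

Or test whether serum kills a probiotic bacterium. Cells from rich broth may die, while the same strain from minimal medium thrives, by an unknown mechanism. In both cases, earlier conditions show up in the readout.

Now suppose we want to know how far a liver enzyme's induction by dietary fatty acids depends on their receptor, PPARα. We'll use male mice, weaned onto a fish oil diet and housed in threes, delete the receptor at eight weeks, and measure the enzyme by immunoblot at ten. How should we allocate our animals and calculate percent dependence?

Notice those five weeks of stimulation before deletion. They are our overnight culture, and enzyme left from them would be counted as receptor-independent, however many replicates we ran. Bacteria can dilute their inheritance by growing, but adult liver cells seldom divide.

For this enzyme, that's a suspicion. We do know that Stra6, induced in brain vessels by vitamin A, can outlast its receptor by weeks.

So first check that a matched diet without fish oil lowers the enzyme, and that restoring the oil raises it. If so, withhold the oil, delete the receptor, verify deletion, and then refeed half of each genotype. That makes four groups. Take induction as refed minus unsupplemented signal, and calculate dependence as 100 × (1 − knockout induction/control induction).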